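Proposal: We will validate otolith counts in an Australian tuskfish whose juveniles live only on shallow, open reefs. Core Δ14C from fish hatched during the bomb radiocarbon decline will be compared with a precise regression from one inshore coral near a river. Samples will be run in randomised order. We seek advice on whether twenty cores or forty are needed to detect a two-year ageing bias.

Review: Depleted carbon from deep or estuarine nurseries is the customary objection, but these juveniles use neither.

My concern is that the benchmark comes from a different organism and place. Its particularities become an error shared by every replicate. Likewise, CT software that corrects calcium as if it were iodine stays biased however much the noise is reduced.

If this coral reads high, undercounted fish could match it, and forty cores would merely strengthen a false validation.

That is only a possibility here, but well-fitted Caribbean coral can exceed local otoliths by roughly 5‰, even beside a river. This would conceal about the two years you hope to detect. Don't assume a sign from the setting. Budget first for 25 to 30 known-age samples, such as archived adult otolith edges, across sites and decades. Measure the offset, adopt the otolith line, and use its scatter to choose the number of cores.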